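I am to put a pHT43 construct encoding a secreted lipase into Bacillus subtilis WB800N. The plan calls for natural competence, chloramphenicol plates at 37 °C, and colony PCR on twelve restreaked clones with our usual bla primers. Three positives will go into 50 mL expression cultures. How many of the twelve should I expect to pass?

I would be scoring an endpoint in a heavily engineered host without knowing its starting value. Laboratory stocks bring things of their own, and a detector can't tell who supplied its target. Kinase assays have this trouble: a substrate made in E. coli can arrive already phosphorylated, probably by the bacterium, and the added kinase is credited with it.

My equivalent of that phosphate is bla. WB800N is known to have a pBR322-derived plasmid in its chromosome, including bla, ColE1, part of tetA and a neo-disrupted cat. So all twelve should pass, and so should cells that never saw my DNA. The shared sequences also let my vector recombine in, so I could be growing resistant clones with no free plasmid and little lipase. I can't predict how many.

I'll ask for the markerless host KO7. Failing that, I'll screen across a vector-insert junction, then miniprep the positives and the untransformed host after 30 minutes in 1 mg/mL lysozyme at 37 °C. I'll run uncut and digested samples beside the original construct, and freeze only clones showing free plasmid and the complete fragment pattern, with neither in the host lanes.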